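Test refrigerated respiratory syncytial virus with antibodies, and you might decide that it never carried much of its surface protein F in the shape used to enter cells. You would be wrong. The protein refolds by itself, irreversibly, within days in the cold, although its total signal persists.

So a sample can keep changing untouched, and what you find may tell you mainly how long it waited. Take that thought into enzymology.

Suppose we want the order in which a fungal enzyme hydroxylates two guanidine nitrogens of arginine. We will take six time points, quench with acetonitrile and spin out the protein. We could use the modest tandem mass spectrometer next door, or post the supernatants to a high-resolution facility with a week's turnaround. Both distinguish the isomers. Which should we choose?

The parcel is our refrigerator, and the doubly hydroxylated product may be our short-lived shape. If it drops either hydroxyl in transit, we will undercount double oxidation and may invent a second route to it. Better resolution cannot reveal where a molecule came from.

Go next door. With a heme-dependent arginine oxygenase, Nδ,Nω-dihydroxyarginine vanishes from quenched samples within a week at room temperature, probably by reverting to monohydroxyarginine without enzyme. Our mixture needs its own test. A protein's shape can be held with fixative, but here we rely on speed. Inject each sample promptly with an internal standard, leave the remainder out, and reinject after hours, a day and a week. Before assigning any order, see which supposed intermediates grow as the final product disappears.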